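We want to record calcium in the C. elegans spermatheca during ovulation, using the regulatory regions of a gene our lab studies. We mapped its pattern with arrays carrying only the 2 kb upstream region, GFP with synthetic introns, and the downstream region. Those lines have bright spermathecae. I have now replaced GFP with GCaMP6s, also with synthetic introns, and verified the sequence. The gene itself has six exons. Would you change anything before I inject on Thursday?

Go ahead and inject the construct as it is. Use it at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL and your usual carrier, in the same DNA form as the GFP reporter.

Placing a sensor between a gene's flanks can fail when the pattern was established with the whole genomic gene and depends on its native introns. That is true of glb-12 in the somatic gonad, where the remedy is to co-inject the introns as short PCR products. Your pattern came from a reporter with only the flanks around GFP, so you already know that they drive spermathecal expression. There is no reason to add intron fragments.

Establish several independent lines and image at least ten animals from them, checking the spermatheca itself against your GFP strain. GCaMP is dim at low calcium, so watch an ovulation before rejecting a line. Because arrays are mosaic, record only from animals with clear spermathecal expression, and choose lines in which oocytes pass through normally.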